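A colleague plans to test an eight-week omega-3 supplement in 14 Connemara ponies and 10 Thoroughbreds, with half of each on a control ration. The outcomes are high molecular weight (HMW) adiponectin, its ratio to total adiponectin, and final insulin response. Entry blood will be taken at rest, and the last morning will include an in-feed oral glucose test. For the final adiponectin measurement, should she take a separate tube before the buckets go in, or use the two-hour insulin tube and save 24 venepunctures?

She should take the separate tube before the meal. Across horses and ponies, median HMW adiponectin is roughly 20–50% higher two hours after the test meal is offered. Total adiponectin shows no detectable change, so the ratio is affected too. Set against resting entry values, the insulin tube could suggest improvement where there is none and conceal animals whose resting concentration remains low.

The controls would help expose a rise shared by both groups, but they would not turn two-hour readings into resting ones. The rise is also smaller in heavier animals, in horses and in geldings, so the Connemaras could appear to improve more than the Thoroughbreds through timing alone.

The protocol should specify these steps.

1. At entry and at week eight, withhold hay and concentrates for three hours.

2. Draw the adiponectin blood before offering any meal, and record the times of both the draw and the meal.

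3. At week eight, run the glucose test as usual and use the two-hour sample for insulin and glucose responses.

4. Measure HMW and total adiponectin in the resting plasma, and calculate the ratio from that same sample.

5. Calculate each animal's change between resting values, then compare the supplemented and control groups.

6. If a pre-meal tube is lost, use a stored pre-meal aliquot or resample at rest. Failing that, state that sampling and treatment effects cannot be separated for that animal. Do not apply a standard percentage correction, because the change varies and about a third of animals show no rise.

If she wants to know the size of the bias in her own animals, she can run paired pre-meal and two-hour plasma on one plate and compare the within-animal differences with the expected supplement effect.

I recommend approving the plan with the 24 additional draws.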